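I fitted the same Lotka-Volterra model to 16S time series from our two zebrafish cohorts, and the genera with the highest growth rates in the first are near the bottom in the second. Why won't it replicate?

My best bet is that the data don't pin down the growth rates, so the ranking could flip even with identical biology. Each rate is an intercept, meaning growth extrapolated to an empty gut, and it trades off against the interactions. If you fitted relative abundances, the two can't be separated at all, because proportions sum to one, and the penalty or optimiser decides the split.

The quickest check is to refit each cohort a few hundred times, resampling whole tanks if you have enough, or otherwise fish, and varying any penalty. If ranks swing widely within a cohort, there is no disagreement to explain. Stable ranks don't clear a fit to proportions, though, since a penalty can make the same arbitrary choice every time. The fix is absolute abundance, from total 16S qPCR on the remaining DNA or a spike-in next time.

A log-ratio fit also assumes constant total load, and large swings can scramble growth rates while interactions and especially treatment effects hold up better. If you get totals, divide them by their cohort's mean and treat a variance near or above 1 as a warning. That threshold is uncertain for fish, so check against an absolute fit, subtracting the reference genus's coefficients first.

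Next, make sure the coefficients mean the same thing. Both cohorts' fits need the same genera, scaling, zero handling and, for log-ratios, reference. A nearly perfect reversal would also make me check for an inverted ratio or times sorted as text.

The sampling windows may differ too. A genus caught while colonising looks fast, whereas the same genus already at its plateau can look slow. Plot the raw trajectories by fish age and refit over the shared window, with a term for any diet change. If each time point uses different fish, variation between individuals can also masquerade as growth, so fit tank averages.

Finally, the cohorts may really differ, since zebrafish microbiota vary a lot with tank, water and live food. Opposite trends in the raw data would support that, provided your controls rule out an extraction or sequencing batch effect.

For the next attempt, I'd fit both cohorts together using five to ten shared genera, and keep cohort-specific rates only if they improve predictions for held-out tanks. If you can't get totals, report changes in log-ratios and leave out the growth ranking.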